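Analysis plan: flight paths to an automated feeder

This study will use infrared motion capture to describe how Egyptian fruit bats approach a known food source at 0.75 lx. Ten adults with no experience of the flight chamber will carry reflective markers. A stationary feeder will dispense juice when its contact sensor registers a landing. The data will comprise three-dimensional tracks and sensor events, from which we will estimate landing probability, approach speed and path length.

Eligibility. A bat will contribute tracks only after passing two stages in order. It will first discover the feeder and train at about 28 lx until it lands on at least 80% of trials on two consecutive days. It will then meet that criterion again at 0.75 lx, with the chamber unchanged.

Rationale. Using 0.75 lx from the outset could leave few or no eligible animals. This species may fail to acquire a location under lighting in which it can use one already learned, probably because acquisition relies on vision.

Outcomes. Success will be calculated per bat as landings divided by releases, including landings after repeated approaches. Direct landings will be tabulated separately, because circling increases in dim light. Speed and path length will also be summarized per bat.

Monitoring. The schedule rests on sparse evidence, so we will report trials to criterion at both stages for every animal. Bats that stall will receive further lit practice, an untested remedy.

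Interpretation. Tracks may reflect memory and residual vision, and we will not attribute them to echolocation alone.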